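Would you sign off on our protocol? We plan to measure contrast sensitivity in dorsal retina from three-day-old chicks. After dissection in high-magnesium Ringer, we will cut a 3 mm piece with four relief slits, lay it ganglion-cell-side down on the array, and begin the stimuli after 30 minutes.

You will be wounding living tissue shortly before testing it, and cells often answer handling with changes that look intrinsic. Just replating MC3T3-E1 bone precursors, for example, raises a stress signal for hours and inflates the untreated baseline.

Your slits could provoke something more disruptive. Small injuries to bird retina can start spreading depression, a depolarising wave able to suppress the whole piece, so you would underestimate sensitivity.

Leave the slits out. Each adds corners, which in practice tend to trigger waves in chick retina despite high magnesium, though nobody should promise you a figure for the improvement. Flatten the slab on filter paper instead, then cut a rounded piece 2–3 mm across from a part that never folded, smaller if necessary. Watch for a milky front, and confirm stable flash responses before testing contrast.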